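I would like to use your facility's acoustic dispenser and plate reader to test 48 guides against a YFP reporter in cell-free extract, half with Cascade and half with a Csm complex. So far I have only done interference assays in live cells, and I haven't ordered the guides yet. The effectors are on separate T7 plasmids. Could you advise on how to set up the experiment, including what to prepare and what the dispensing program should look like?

I would run a small pilot before ordering all 48 guides, using two targeting guides and a nontargeting control per complex. For Cascade, choose sites with a suitable PAM in or near the promoter, and omit Cas3 to measure repression by binding. Csm guides must be complementary to the mRNA, ideally around the ribosome binding site or early coding sequence, since late sites may give no repression. Order them as repeat-spacer-repeat plasmids, and check that each system includes its processing nuclease, usually Cas6.

Prepare clean plasmids in water and one lot of E. coli extract. Start with 1 nM sigma70-driven YFP reporter and 1 to 3 nM each of effector and guide plasmid. Supply T7 polymerase, for example from 0.2 nM expression plasmid, plus 0.5 mM IPTG for T7lac promoters.

Program 3 µL reactions in 96-well V-bottom plates, dispensing all DNA including the reporter, water to equalize volumes, then master mix. Use one plate per complex with randomized triplicates, leaving 24 wells for nontargeting, no-effector and blank controls. Spin the source plate, allow for its dead volume, and test extract transfer first, since it needs different fluid settings from DNA.

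Seal, spin and read at 29°C every five minutes for 16 hours, at about 500 nm excitation and 540 nm emission with fixed gain. If Cascade repression is weak in the pilot, express it in the wells for two to four hours before adding reporter, with a poor-PAM control to check specificity. That head start can erase repression by some Csm complexes, so keep adding the Csm plasmids and reporter together unless your pilot shows that a delay helps. If Csm is weak, try other early targets first.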